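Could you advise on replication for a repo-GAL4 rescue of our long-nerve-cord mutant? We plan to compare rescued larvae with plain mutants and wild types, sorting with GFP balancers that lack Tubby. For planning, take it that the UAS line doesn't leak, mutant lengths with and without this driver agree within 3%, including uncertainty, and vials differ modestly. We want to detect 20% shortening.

Short Tubby bodies can distort cord length, but your balancers exclude that.

Before counting larvae, I note that your baseline omits the entire expression tool, whose side effects could enter the comparison. On peptide arrays, even an inactive phosphatase can inexplicably score hits against buffer. Similarly, repo-GAL4, a lethal insertion in repo, can lengthen GlcAT-P mutant cords by nearly half, concealing rescue unless controls carry it too.

That requires the driver to shift the phenotype, and in your mutant any shift is far below the effect you seek. Keep plain mutants as the baseline. Run an ordinary power calculation for a 20% difference using your own variance, spread each genotype over several independent vials, and include vial in the analysis.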